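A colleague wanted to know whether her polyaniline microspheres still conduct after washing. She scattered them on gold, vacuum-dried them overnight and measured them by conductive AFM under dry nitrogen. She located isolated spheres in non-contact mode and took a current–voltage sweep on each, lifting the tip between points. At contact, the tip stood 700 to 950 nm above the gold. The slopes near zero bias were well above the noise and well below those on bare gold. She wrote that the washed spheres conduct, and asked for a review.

Her conclusion is sound, and her routine procedure is enough to support it.

The case that needs more care is a very low particle on a conductive support. With the tip within roughly 20 nm of the support, leakage can give even an insulator a convincing slope, although tunnelling reaches only a nanometre or two. One then needs insulating and conducting reference particles to find the height at which the two become distinguishable. Laboratories have had mixed results, and some find a far lower limit, so anyone working at such heights should check their own instrument.

Her lowest contact was 700 nm above the gold. That is far beyond the reach of this leakage, so she has no need to locate a cutoff. She can finish in the usual way.

1. Check in the topography that each sweep was taken on a single, intact sphere.
2. List the contact height beside each sweep, calculated as h = z(tip in contact) − z(substrate). This shows readers that the tip neither flattened the sphere nor slid off it.
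3. Fit G = dI/dV over the same narrow window around zero bias for every curve.
4. Compare the slopes with the noise and with bare gold, which marks the highest conductance the setup can measure.
5. Report the spread of slopes, the range of heights and the drying conditions, and state that the washed spheres conduct under those conditions.

She should keep the claim qualitative. Each slope includes the resistance of the contacts with the tip and the gold, so it does not give an absolute conductivity, and it does not reveal which charges carry the current. Her sentence claims neither, and it can stand as written.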